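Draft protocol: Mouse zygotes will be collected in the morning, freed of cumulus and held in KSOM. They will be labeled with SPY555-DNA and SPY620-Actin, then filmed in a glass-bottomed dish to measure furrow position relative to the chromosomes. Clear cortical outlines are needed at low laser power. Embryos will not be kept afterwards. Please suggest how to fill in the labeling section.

Comments: As drafted, a covered cell goes into the stain. Permeable coverings tend to get ignored, yet permeability is no promise of good labeling. Here the zona pellucida remains, so expect dimmer outlines and pressure to raise the laser. Removing it reportedly gives much stronger signal even with these small dyes, on qualitative evidence and for unknown reasons. I would write:

1. Place a few zygotes in acid Tyrode's and retrieve them as soon as the zona dissolves.
2. Wash gently and immediately through several KSOM drops.
3. Stain for 1.5 hours at 37°C in humidified 5% CO₂, without oil, using SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000.
4. Transfer to the dish in both dyes at 1:1,500, then add oil.
5. Choose exposures on these embryos, never on intact spares.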